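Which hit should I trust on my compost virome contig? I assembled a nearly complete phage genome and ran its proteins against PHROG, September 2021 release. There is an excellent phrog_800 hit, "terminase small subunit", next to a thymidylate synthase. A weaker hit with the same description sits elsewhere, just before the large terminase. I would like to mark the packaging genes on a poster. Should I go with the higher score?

Best answer: Run the phrog_800 protein against a structure database such as pdb70, even though it already has a name. Your score supports family membership, but the family's name is probably wrong: its Kuttervirus members resemble deoxynucleoside kinases. Look for probability above 80%, E-value below 1e-3 and coverage of most of the protein. A kinase match, together with your thymidylate synthase neighbor and spare small subunit, warrants relabelling it "putative deoxynucleoside kinase", pending biochemical testing. Location alone wouldn't, since phages are mosaic. Document the change, and mark the adjacent terminase pair on your poster.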